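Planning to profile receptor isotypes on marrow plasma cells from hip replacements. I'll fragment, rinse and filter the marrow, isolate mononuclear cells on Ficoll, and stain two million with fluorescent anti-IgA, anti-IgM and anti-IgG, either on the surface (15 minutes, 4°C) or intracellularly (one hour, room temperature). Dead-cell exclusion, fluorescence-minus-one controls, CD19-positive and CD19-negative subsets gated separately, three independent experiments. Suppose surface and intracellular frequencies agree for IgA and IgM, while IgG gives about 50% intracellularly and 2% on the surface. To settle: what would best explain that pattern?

Staining intact, live cells in the cold reports immunoglobulin on the outer membrane. Permeabilising them exposes the much larger store awaiting secretion, which identifies the isotype each cell makes. Plasma cells use alternative RNA processing to favour the secreted heavy chain, so making an isotype doesn't guarantee displaying it as a receptor.

Could the surface stain simply be missing membrane IgG? Either the incubation would have to be inadequate or the antibody would have to recognise only the secreted form. Fifteen minutes at 4°C is routine and works for IgA and IgM in these same samples. The anti-IgG works intracellularly, and membrane and secreted IgG share the constant domains that ordinary reagents bind. Neither failure is a likely source of a 25-fold gap.

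The best explanation is a real difference between isotypes. About half of these plasma cells make IgG, but only around 4% of those (2 out of 50) display a detectable amount. The rest have largely or completely downregulated their surface B cell receptor. IgA and IgM plasma cells retain theirs, which is why their surface and intracellular frequencies agree, and they may therefore still be able to sense antigen.

I'll use the intracellular stain for isotype frequencies and the surface stain for receptor expression, reporting both for the CD19-positive and CD19-negative subsets.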